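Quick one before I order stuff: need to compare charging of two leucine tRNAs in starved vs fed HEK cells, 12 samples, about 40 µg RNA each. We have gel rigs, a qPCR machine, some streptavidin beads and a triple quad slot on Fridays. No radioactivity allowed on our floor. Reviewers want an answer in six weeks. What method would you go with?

I'd use periodate oxidation followed by RT-qPCR, which handles 12 samples easily and should take two to three weeks. Periodate destroys uncharged 3′ ends, so only previously charged tRNAs accept an adapter.

1. Extract cold with TRIzol and keep the RNA in 10 mM sodium acetate, pH 4.5 to 5.
2. Treat 2 µg with 10 mM fresh sodium periodate in acetate buffer for 20 minutes at room temperature in the dark. Give a matched aliquot NaCl instead.
3. Quench with glucose, spike both equally with yeast tRNA-Phe and precipitate.
4. Deacylate in 50 mM Tris, pH 9, for 45 minutes at 37 °C, then clean up.
5. Ligate a preadenylated, 3′-blocked adapter using truncated T4 RNA ligase 2 KQ, and reverse transcribe from it with SuperScript IV.
6. Amplify with isoacceptor-specific primer pairs spanning the adapter junction. The spike-normalised ratio of oxidised to mock signal estimates the charged fraction.

Pilot it in week one with a deacylated control, which should read near zero, and sequence the amplicons to check specificity.

If the primers cross-react or you expect changes much below twofold, use an acid urea northern with biotinylated probes and 5 to 10 µg per lane. Leucine tRNAs shift only slightly, so run a long gel. Order those probes now as insurance, and skip the triple quad, since 40 µg is marginal for capture.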